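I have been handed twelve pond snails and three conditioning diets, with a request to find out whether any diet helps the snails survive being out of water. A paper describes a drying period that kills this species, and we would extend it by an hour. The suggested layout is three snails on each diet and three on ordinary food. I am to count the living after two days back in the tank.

Claims of total mortality often come from stepping up a stress with only an animal or two at each level. One death can earn a level its lethal label even if half the population would survive it. If that happened here, a useless diet would appear to rescue snails. Our extra hour verifies nothing.

I will first look up how many untreated snails faced conditions like ours. If all n died, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is 95% for one and 63% for three. Our different humidity adds more doubt. If n is missing, the baseline is unverified.

My biggest decision is to budget for controls that live. I cannot say how often lethality claims fail, so I need untreated runs here or a range of plausible rates. For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d animals, with p the average survival rate and d the difference. Against 90% treated survival, that means 19 per group if 40% of controls live, and 26 if half do.

With twelve, I will drop two diets and randomize six snails to the remaining diet and six to ordinary food. Even that detects only a very large effect.

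I will dry both groups together and compare them by a one-sided Fisher's exact test. Should three controls live, even six treated survivors would give only 0.09, and I would report the counts and say we cannot tell whether the diet helps. Any appeal to the published baseline must hold at its upper limit. Fewer controls can wait until many have consistently died in our own setup.

Before starting, I will also choose a tissue damage score for both groups, since a crawling snail may still be injured inside.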